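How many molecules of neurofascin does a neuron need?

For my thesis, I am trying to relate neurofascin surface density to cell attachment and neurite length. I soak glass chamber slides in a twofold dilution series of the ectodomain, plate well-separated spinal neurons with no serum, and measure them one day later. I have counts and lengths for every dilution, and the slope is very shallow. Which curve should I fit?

No fit will give you that number from these slides. You know the concentration in the tube, but not the density on the surface. More seriously, cells can stick and grow on glass without your protein, seemingly by supplying their own, even under your lean conditions. A shallow slope does not mean neurofascin does little.

Remove that background with polyethylene glycol (PEG), and let geometry set the dose. Start with glass bearing hexagonal arrays of gold dots about 5 nm across, and treat the gaps with PEG-silane. Couple thiol-nitrilotriacetic acid to the dots and charge it with nickel. Incubate overnight at 4°C with 1 µg/mL ectodomain in PBS, using a membrane-proximal His tag so it faces outward. Give it five 15-minute washes.

If each dot holds one molecule, there are 1.155 × 10⁶/d² per µm², where d is the spacing in nanometers. Spacings of 30 to 140 nm cover roughly 1,300 to 60. Analyze counts and lengths separately, adding spacings around any threshold.

The masking has not turned up everywhere, so run bare glass yourself, with laminin as a positive control. Trust the series only if PEG alone stays empty and neurites stop at the pattern's edge.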